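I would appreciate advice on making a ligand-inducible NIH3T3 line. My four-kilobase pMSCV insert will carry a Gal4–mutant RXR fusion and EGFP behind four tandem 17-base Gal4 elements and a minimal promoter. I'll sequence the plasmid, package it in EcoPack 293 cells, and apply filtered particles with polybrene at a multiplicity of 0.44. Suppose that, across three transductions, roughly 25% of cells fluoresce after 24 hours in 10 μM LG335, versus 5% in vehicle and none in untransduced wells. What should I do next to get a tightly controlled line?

Your percentages are best compared with the fraction of cells carrying the vector. If the titre applies to NIH3T3 cells, a multiplicity of 0.44 should transduce about 36%, around four-fifths of them with one copy. That suggests roughly 70% of transduced cells fluoresce with ligand and 14% without it. The untransduced wells make ordinary autofluorescence an unlikely explanation for that background.

One difference between the plasmid you sequence and the DNA in your cells is a round of reverse transcription, which can delete tandem repeats such as the Gal4 elements. However, your insert fits within the packaging limit, and the repeats are short. To explain your result, rearrangements would have to create ligand dependence repeatedly across three transductions, whereas they would usually weaken or abolish it. A minority of altered proviruses is plausible, but most responding cells very probably carry a working switch.

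The cells also differ in integration site. Neighbouring enhancers, along with the viral LTR, can activate a minimal promoter without ligand. If every integrant leaked equally, cloning would gain you little, but your figures suggest that most responders are below the detection threshold in vehicle, so there should be good candidates.

I would go ahead with sorting and cloning. Induce with 10 μM LG335 for 24 hours and collect the positive cells, then withdraw ligand for about a week so that the stable EGFP dilutes out. Sort single dark cells, expand a few dozen clones, and test each in vehicle and across an LG335 dose range. Choose by fluorescence intensity, looking for a baseline close to untransduced cells and strong, uniform induction. In the best few, confirm a single copy, sequence the integrated cassette, and check that switching remains reversible over several passages before banking them.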